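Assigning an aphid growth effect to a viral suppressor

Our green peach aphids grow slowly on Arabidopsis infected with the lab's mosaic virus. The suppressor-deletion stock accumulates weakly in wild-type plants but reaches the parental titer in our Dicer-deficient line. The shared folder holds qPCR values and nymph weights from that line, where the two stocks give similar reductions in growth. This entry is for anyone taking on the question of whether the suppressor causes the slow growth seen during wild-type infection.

Do not answer from those weights. The Dicer defect may change whether aphids are deterred or poisoned, and a balance cannot tell these apart. Steps 3, 4 and 7 matter most.

1. Run mock, parental and deletion treatments on both genotypes, and check titers. Parental virus on wild type supplies the mechanism you are trying to explain.
2. Weigh at least 24 one-day-old nymphs per treatment, and reweigh after five days. Use (ln final weight − ln initial weight)/5 to allow for starting size.
3. Move every group to healthy wild type and measure growth rate again. Judge recovery against transferred mocks from the same genotype, since handling and previous host also affect growth.
4. Take 12-hour electrical penetration graphs from about 15 other adults per treatment. Compare phloem ingestion time with matching mocks overall and in each half, because differences may appear late.
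5. Score reduced ingestion with recovery as deterrence, and normal or greater ingestion without recovery as toxicity. Leave other outcomes unclassified, since aphids can recover without having been deterred.
6. Assay candidate deterrents, such as indole glucosinolates, and test whether resistance vanishes in plants unable to make them. Abundance alone does not establish cause.
7. Compare mechanisms with the step 1 reference. If the deletion stock reproduces it at restored titer, the suppressor is unnecessary as a trigger, though it may sustain accumulation. A different mechanism seen with parental virus only in the mutant is a latent activity and does not explain wild-type infection.
8. Cross-check on plants expressing viral proteins alone and in pairs, including any overlapping protein the deletion truncates. One protein can cancel another's effect.

The supporting evidence is narrow, so repeat these checks for each new strain, ecotype or clone. They identify no toxin and do not measure transmission.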